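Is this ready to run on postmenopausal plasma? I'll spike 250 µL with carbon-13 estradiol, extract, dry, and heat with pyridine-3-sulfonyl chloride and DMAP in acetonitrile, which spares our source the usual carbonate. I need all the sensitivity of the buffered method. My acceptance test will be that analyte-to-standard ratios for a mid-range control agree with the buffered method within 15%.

Best answer: Label exchange during heating is a common fear, but carbon-13 doesn't exchange. Your weak spot is that you've altered the reaction and will judge it by a ratio. A stand-in ingredient can make less product, and when analyte and standard suffer equally, their ratio stays perfect.

Expect that here. DMAP gives around 40% of the carbonate yield with your reagent, on one lab's evidence, possibly because it's an inadequate base for the phenol. Your control would pass while your quantification limit rose about 2.5-fold, putting low plasmas out of reach.

So switch to quinuclidine in acetonitrile, which matches the buffer. DMAP is fine with an activated aryl fluoride, but each reagent needs its own choice of base. Add sufficient free base to mop up the HCl, and optimize from 60 °C for 15 minutes. Change the test too: derivatize equal amounts both ways, desalt identically, and calculate 100 × (area with quinuclidine)/(area with buffer). Aim for about 100%, then determine your limit in plasma.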